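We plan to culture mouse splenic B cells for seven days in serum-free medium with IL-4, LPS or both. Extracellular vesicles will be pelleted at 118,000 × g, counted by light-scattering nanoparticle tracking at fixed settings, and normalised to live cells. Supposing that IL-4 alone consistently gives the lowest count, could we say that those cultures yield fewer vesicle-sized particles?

Best answer: Most people would worry about serum particles, but your medium has no serum.

You are also applying one readout to cells in different states. If a readout recognises a feature that only some forms carry, the others are scored as missing. Staining for the protein TEX14, for instance, misses many young bridges between mouse germ cells because it arrives after they form.

Blots of your vesicles have such a blind spot. After seven days in IL-4 alone, CD9 is reliably detected while CD81 and CD63 aren't. CD81 becomes strong with LPS, and CD63 with both stimuli, so IL-4-only preparations are qualified by blotting CD9.

That problem requires a detector that recognises a particular protein, and light scattering recognises none. So yes, count as planned, compare independent cultures, and report fewer particles per live cell within the instrument's size range.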